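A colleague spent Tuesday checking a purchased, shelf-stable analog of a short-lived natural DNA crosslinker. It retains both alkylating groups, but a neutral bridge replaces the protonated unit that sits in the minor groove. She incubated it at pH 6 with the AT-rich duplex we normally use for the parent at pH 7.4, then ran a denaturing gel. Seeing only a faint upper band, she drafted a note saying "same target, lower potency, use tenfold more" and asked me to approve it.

I could not approve it, because one duplex cannot separate low potency from a changed target. The protonated unit plausibly did two jobs, drawing the parent into AT-rich grooves and barring it from sites with guanine amino groups. Without it, the scaffold might react well at GC-centered sites and poorly at ours. Adding more would conceal that. Such reversals are sparsely documented, and her pH difference is another possible cause.

I suggested that she repeat the work with both compounds at one pH, adding single-site duplexes with one or two GC replacements in the center, at the reacting positions or in the flanks. Each compound's exposure should be set below saturation on whichever duplex it likes best. She should score each lane as upper band over upper plus lower band and order the duplexes within each compound.

Heat and piperidine cleavage followed by fragment analysis will locate adducts, including single-strand ones hidden in her faint lane. Intact mass will check the product's composition. "Same target" is justified only if positions and rankings match, including the parent's poor substrates.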